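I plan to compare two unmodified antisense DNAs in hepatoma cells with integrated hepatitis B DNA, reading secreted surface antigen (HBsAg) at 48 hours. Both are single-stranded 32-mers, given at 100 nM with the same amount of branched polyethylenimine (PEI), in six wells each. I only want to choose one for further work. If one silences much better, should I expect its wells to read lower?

Best answer: Short DNA in PEI calls to mind a familiar problem, in which delivered material has an effect of its own and the sequence gets the credit. Such complexes can lower HBsAg by 50–60% without targeting or toxicity, inflating knockdown measured against untreated cells or PEI alone.

That error requires one side of the comparison to lack the complex. Your two sides have the same length, chemistry, dose and carrier, so they share that background and differ only in sequence.

So yes, expect the better silencer to give less HBsAg. Run the plate as planned, compare the two means directly, and take the lower forward if the difference exceeds experimental scatter.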